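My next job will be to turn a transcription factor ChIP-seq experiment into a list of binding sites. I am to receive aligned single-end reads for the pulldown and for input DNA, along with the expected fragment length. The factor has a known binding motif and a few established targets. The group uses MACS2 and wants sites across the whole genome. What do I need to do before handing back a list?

A control changes the background against which peaks are scored, so it can create calls as well as erase them. For FXR in one human liver dataset, input yields about eight times more MACS2 peaks at a 0.05 cutoff. I can't assume that carries over to this factor, but if it does, I could hand back mostly doubtful sites.

So I'll set the expected length with `--nomodel --extsize`, and make two runs at `-q 0.05` that differ only in `-c`. I'll remove blacklisted artifact regions and compare locations, because a smaller list can still contain newcomers. With few newcomers, I keep the input.

With many, I need the input's depth and the share of newcomers bearing the motif, set against matched random regions. Tall peaks won't reassure me, since noise gets called for being tall. I'll also browse the vanished peaks for input pileups that expose artifacts.

Clear motif enrichment means I keep the input. Flat, motif-poor newcomers mean I first try a better control, or screen input pileups out of the no-control list. I'll deliver that alternative if it holds the established targets and stands up better to the same scrutiny.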